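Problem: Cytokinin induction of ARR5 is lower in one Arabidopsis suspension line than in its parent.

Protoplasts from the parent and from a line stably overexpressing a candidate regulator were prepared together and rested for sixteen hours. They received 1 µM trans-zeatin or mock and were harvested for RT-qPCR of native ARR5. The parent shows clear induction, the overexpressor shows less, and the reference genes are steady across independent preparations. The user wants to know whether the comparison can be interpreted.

Light from a luciferase reporter reflects the enzyme that has built up in the cell, whereas a transcript assay measures the RNA present at harvest. This matters when protoplasts are transfected with ARR5 promoter-luciferase and left overnight. Basal light rises and masks induction, presumably through accumulated protein. Such assays should start about six hours after transfection, with co-expressed ARR2 to enlarge the weak response.

Here the readout is native ARR5 RNA, so there is no pool of reporter enzyme to obscure anything. Endogenous transcripts respond similarly after six and sixteen hours, and the parent's clear induction shows that there is enough response to inhibit. Keep the rest period, and do not add ARR2.

Analyse the data as usual. Subtract the reference Ct from the ARR5 Ct for each sample, then subtract the mock ΔCt from the zeatin ΔCt. Fold induction is 2^(−ΔΔCt), provided amplification efficiencies are near 100 percent. Compare ΔΔCt between lines across independent preparations, and inspect the mock levels too. A consistent reduction supports weaker cytokinin induction in this line. Confirm it in an independent overexpressor before attributing it to the candidate.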